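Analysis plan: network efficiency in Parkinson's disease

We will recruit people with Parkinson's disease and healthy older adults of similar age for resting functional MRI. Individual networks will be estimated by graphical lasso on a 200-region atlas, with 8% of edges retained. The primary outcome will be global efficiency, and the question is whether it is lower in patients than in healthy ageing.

Patients may move more, which could masquerade as disease. In young adults' 90-region graphs, graphical lasso metrics follow motion at roughly 5–25% density. A global-signal node changes nothing there, whereas regressing that signal out first weakens the relationship. Whether this carries over to our patients and atlas must be checked.

We will fit networks with and without first regressing the mean signal from every region, then correlate efficiency with mean framewise displacement. Both patient–control contrasts will appear, since motion independence does not demonstrate validity. Unless the plain correlation is precisely estimated near zero, regression will be primary wherever it lowers that correlation.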